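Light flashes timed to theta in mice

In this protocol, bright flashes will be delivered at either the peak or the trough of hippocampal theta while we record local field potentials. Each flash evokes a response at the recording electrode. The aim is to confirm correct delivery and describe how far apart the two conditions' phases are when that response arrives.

1. Estimate phase with both a zero-phase filter and a causal method, which uses only past samples. In human alpha, opposite conditions nearly merge 60 ms after loud sounds under the first but stay apart under the second.
2. Compare separations at onset and at the response latency, since mouse theta may or may not behave likewise.
3. Label later phases by method, as either could misrepresent theta.
4. Judge delivery at onset, because later merging can accompany accurate targeting. If both onset estimates are on target, keep the animal's data and the trigger settings.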